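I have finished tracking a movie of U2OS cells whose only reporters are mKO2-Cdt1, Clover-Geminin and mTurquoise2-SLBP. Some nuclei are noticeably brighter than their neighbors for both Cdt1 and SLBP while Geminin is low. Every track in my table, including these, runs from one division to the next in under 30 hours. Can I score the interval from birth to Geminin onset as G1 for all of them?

Discarding the bright nuclei would remove real G1 intervals and could bias your average. Very strong Cdt1 and SLBP signals are a concern in a sort or snapshot, where a cell's future is unknown and it may be quiescent or senescent. Each of your cells divided again promptly, so you already know it was cycling.

Score them all as planned, taking G1 as the time of Geminin onset minus the time of birth. Apply one onset rule throughout, and report the result as G1 duration among cells that completed a cycle.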